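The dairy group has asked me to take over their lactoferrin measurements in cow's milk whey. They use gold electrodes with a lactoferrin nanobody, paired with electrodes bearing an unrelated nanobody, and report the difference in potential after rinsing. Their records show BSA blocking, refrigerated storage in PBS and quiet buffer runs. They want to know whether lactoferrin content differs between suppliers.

I notice that the control was only ever checked in buffer, whereas whey is full of protein. Passing protein contact can lift its potential despite BSA and rinsing, and subtraction would fold that into my lactoferrin values.

I will soak sensors and controls alike in 10 nM lysozyme in 1× PBS, overnight at 4 °C, to suppress this. Since that is unproven for whey, I will test soaked and unsoaked controls with lactoferrin standards and depleted whey. Before comparing suppliers, I need controls within blank variation and sensors that still respond.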